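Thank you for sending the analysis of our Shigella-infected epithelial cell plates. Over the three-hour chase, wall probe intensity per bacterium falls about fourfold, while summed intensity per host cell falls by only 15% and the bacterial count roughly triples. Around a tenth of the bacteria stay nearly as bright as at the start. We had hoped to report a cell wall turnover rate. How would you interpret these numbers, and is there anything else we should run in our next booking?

Most of the decline fits dilution by growth, so I wouldn't report a turnover rate yet. Sharing 85% of the label among three times as many bacteria predicts a 3.5-fold drop each, close to your fourfold.

The 15% loss could include turnover, but also bleaching, probe removal or missed dim bacteria. Conversely, whole-cell sums can hide turnover if released fragments stay inside the host, or if retained or recycled probe keeps entering new wall. For now, report about 85% net signal retention over three hours, alongside threefold growth.

The bright tenth are probably non-dividing, whether arrested, trapped in vacuoles or dead, and deserve separate analysis.

For the next booking, I'd run these in order of priority:

1. Image fixed, labelled wells on the same schedule to measure bleaching, with unlabelled infected wells for background.
2. If your probe is a dipeptide, chase with and without a reversible synthesis inhibitor, as excess D-Ala-D-Ala may not stop relabelling. Try MP265 at 125 µM, checking that it prevents labelling without lysis. Shigella's septal synthesis may need another blocker, but avoid β-lactams and D-cycloserine, which allow incorporation. Faster loss, then recovery after washout without new probe, points to hidden turnover. If the chases agree, the ordinary one is adequate.
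3. Add a second-colour wall probe for the last 10 to 15 minutes. Bright cells that take it up are still making wall, while those that don't are dormant or dead.
4. Sample at 0, 15, 30, 60, 120 and 180 minutes in three independent infections, summing signal inside and outside bacterial masks separately. The decay of the corrected bacterial total gives a net label loss rate, provided it exceeds replicate scatter. Under a verified block, it estimates turnover during synthesis arrest.

Keep gentamicin in the chase and sum over whole infection foci, because Shigella spreading into neighbouring cells can itself lower the signal per host cell.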